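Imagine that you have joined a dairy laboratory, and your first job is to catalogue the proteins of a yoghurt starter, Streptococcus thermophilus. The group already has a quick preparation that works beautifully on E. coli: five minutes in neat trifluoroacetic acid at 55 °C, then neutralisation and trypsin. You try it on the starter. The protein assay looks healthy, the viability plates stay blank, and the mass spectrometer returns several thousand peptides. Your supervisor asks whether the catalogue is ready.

Saying yes could pass off a fraction of the detectable proteome as the whole thing. Blank plates tell you that cells died. The assay tells you how much protein is present. Neither tells you how many different peptides you could have identified.

This acid treatment suits Bacillus, yet in Staphylococcus aureus it can pass both checks and deliver only about a third of the peptides that bead-beating would. That figure has a slim basis, and it cannot predict your starter's behaviour. You have to ask the starter itself.

So divide one culture into six pellets. Give three the acid, and beat three with 0.1 mm silica beads after heating in 2% SDS, removing the detergent before digestion. Run equal peptide loads under identical conditions. Switch off match-between-runs, or the better samples will lend identifications to the poorer ones.

Now compare fully cleaved peptides, replicate precision and coverage, meaning proteins with at least two peptides divided by protein-coding genes. If the acid keeps pace, keep it. Otherwise, build your catalogue from bead-beaten cells.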